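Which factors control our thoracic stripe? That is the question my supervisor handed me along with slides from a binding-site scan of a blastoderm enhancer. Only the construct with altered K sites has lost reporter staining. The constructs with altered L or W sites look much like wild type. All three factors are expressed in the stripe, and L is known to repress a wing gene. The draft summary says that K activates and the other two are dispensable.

I cannot sign off on that yet. A repressor that K normally blocks would look dispensable too, and removing K sites would let it erase the stripe. I will combine the K mutation with each quiet mutation, starting with L because it represses elsewhere.

Each double gets stained alongside its singles and wild type, normalized to a co-stained reference. If it clearly outshines the K single, the K sites counter repression through the partner sites. If neither does, K remains a plausible activator, with untested repressors still possible. The roles stay open meanwhile.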